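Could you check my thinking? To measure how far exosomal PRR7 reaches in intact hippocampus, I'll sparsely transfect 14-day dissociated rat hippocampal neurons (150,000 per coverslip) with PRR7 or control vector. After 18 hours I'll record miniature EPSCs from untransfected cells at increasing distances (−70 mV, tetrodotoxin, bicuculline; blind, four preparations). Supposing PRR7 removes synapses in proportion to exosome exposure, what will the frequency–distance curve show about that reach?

If synapse loss follows exposure, the curve maps where the exosomes end up, so I'd start with how they travel on a coverslip. A vesicle about 100 nm across diffuses at a few square micrometres per second in medium, which gives roughly a millimetre of spread in 18 hours. Convection and moving the dish will mix things further. Even with sparse transfection, each recorded neuron will probably be exposed to exosomes from many sources.

Could that still approximate the hippocampus? Transport would have to be broadly similar, and it isn't. In tissue, the extracellular space is only about a fifth of the volume, with tortuous gaps often narrower than the vesicle itself. Matrix binds vesicles, and densely packed neurons and glia take them up. Those constraints should shorten free spread considerably, while release from long axons could deliver PRR7 far from the source cell body. Blinding and the control vector don't restore any of this, and I can't see a conversion factor that would.

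To measure reach, I'd express PRR7 sparsely in vivo, or in organotypic slices as an intermediate step, and record at known distances from the labelled processes.

In your cultures, expect a shallow or flat curve, with frequency reduced across the coverslip if enough PRR7 accumulates, and perhaps an extra dip near transfected cells. That can show an effect on untransfected neurons, but it won't tell you the reach in intact hippocampus.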